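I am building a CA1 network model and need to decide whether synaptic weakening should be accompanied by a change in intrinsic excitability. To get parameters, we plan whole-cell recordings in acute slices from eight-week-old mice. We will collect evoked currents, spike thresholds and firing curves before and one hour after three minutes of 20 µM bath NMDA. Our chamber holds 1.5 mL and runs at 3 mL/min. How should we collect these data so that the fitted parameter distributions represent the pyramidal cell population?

Most people would wash the NMDA out with ACSF and fit whichever cells last the hour. However, some neurons in slices of this age depolarize irreversibly after that treatment. Your distributions might then describe an unusually resistant subset, and fitting cannot recover the missing cells.

The fraction of drug remaining in a well-mixed bath is exp(−flow × time/volume), so your chamber takes about 90 seconds to reach 95% exchange. NMDA probably persists longer within the tissue, where depolarization relieves magnesium block and keeps current flowing. You should therefore stop its action with APV.

1. Make carbogenated ACSF containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. Prime separate lines with ACSF, ACSF plus 20 µM NMDA, and ACSF plus 100 µM APV. Equalize their delivery delays.
3. Collect baseline measurements at 32°C and 3 mL/min.
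4. Apply NMDA for three minutes in current clamp.
5. Switch directly to APV for five minutes, with no intervening rinse. This is the critical transition.
6. Return to ACSF. Firing should last roughly four minutes in all, after which the voltage should settle near its original value.
7. Repeat your measurements at one hour, expecting evoked currents to have fallen by roughly a third.
8. Interleave equally long recordings that receive APV without NMDA.

Base the model on the difference between the two groups' changes. Prolonged recording alone can raise threshold and slow the spike upstroke. Keep long current steps in the protocol, since recovered neurons may fire less during them.

The evidence for cell loss is qualitative, and the contributions of APV, magnesium and ascorbate have not been separated. Before fitting anything, tally nonrecovering cells in both groups. Continued losses call for checking whether APV arrives late, whereas missing depression calls for checking early arrival or carryover.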